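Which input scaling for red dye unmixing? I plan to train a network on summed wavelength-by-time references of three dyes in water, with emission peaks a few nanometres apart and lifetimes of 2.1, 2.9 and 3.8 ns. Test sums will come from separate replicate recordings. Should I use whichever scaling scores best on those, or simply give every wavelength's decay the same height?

Best answer: The usual objection is memorized noise, which your separate replicates cover. But both sets still treat mixtures as perfect sums, and evidence built on one premise fails all at once. In yeast, three standard signs of a weak wall can all come from trapped glycerol, since each merely registers wall stress.

Your contest could likewise crown the wrong candidate. Whole-matrix scaling can score superbly, probably by using spectral details that real mixtures don't quite match, and then miss real fractions by ten points or more.

Start with equal heights. Mix the references first, or your labels will be wrong. Cut dim channels using one mask for all data, then divide each decay by its peak, smoothing the peak heights across wavelength with a polynomial. This recipe has had little testing, so hold your contest on real mixtures of known composition.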